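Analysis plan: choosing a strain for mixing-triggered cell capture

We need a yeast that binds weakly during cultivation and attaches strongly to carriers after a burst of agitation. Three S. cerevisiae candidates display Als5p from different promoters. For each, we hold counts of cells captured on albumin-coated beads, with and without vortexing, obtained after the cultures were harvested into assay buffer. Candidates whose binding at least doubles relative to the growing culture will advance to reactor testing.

The natural first calculation divides the existing vortexed counts by the unvortexed counts. We will not select on that ratio, because harvesting has already applied force to Als5p. Even one gentle pelleting and resuspension can inflate the denominator about 1.7-fold, so a true tripling could look like less than a doubling.

We will instead grow each candidate in buffered medium that also serves for the assay. At least two cultures will each supply triplicates of three treatments:

- U is pipetted slowly from the flask and never centrifuged.
- S is spun at 3,200 × g for three minutes and gently resuspended in the same medium.
- V is treated like S, then vortexed for one minute at 2,500 rpm.

All tubes will receive one bead per ten cells and eight minutes at 170 rpm, limiting activation during the assay.

Candidates advance if V/U is at least 2. We will report S/U separately as the handling effect. Old counts will not be rescaled, because the size of that effect is poorly established across strains and spin settings.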